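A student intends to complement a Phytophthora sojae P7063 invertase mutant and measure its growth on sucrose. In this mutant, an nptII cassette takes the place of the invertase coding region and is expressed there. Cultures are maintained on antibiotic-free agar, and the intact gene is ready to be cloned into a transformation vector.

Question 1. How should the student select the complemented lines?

Answer. Use a different marker that works in P7063. The knock-out allele itself confers G418 resistance, so the recipient would grow on that drug with or without the new construct. Hygromycin B appears a poor candidate, since P. sojae can grow on it.

Question 2. When would changing markers be unnecessary?

Answer. When nptII served only to select a mutant, resistance often fades during drug-free subculture although the DNA still amplifies. A line with no remaining growth on G418 and no detectable transcript can then be selected with fresh nptII, alongside a no-plasmid control, as holds for an Avr1b-1 knock-out of P7063. The invertase mutant shares the drug-free upkeep, but its active cassette is the very thing that replaces the gene, which excludes that route.

Question 3. What should the student do before measuring growth?

Answer. Transform with the invertase construct and the second marker, and select on the matching drug. Resistance alone doesn't guarantee the intended change, so purify and genotype the colonies. Take those that express invertase forward to the sucrose plates.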